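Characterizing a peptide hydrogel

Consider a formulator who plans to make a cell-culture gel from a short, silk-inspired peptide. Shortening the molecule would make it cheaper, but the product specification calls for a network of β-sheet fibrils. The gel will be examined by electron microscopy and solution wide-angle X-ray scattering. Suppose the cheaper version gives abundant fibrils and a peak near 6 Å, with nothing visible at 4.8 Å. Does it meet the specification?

Most people would first look for the 4.8 Å strand reflection and reject a gel that lacks it. That peak is good evidence when present, but its visibility depends on the whole lattice and on signal strength. Capped semenogelin I fragments of about 7–9 residues can form β-sheet fibrils that show a 6 Å peak instead. A silk-inspired peptide belongs to another family, so this behavior is a reason to check before rejecting it.

Exchange any trifluoroacetate for chloride, because trifluoroacetate obscures the amide I infrared region. Make one gel in D₂O and divide it for infrared and scattering on the same day, with aggregates in the beam. Dividing one batch matters because counterion, solvent and age could each alter structure.

A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, even alongside absorption at 1640–1660 cm⁻¹. Less extended sheets can absorb at 1630–1635 cm⁻¹. Sheet stacking is only a possible source of the 6 Å peak, so base the verdict on infrared, and accept the gel's structure if the band accompanies the fibrils.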